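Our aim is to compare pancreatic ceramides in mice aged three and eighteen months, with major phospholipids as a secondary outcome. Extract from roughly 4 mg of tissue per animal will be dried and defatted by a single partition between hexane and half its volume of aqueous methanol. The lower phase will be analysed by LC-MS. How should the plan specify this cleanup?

The word "aqueous" needs a number, because water content governs how much ceramide signal the lower phase keeps. Against anhydrous methanol, about a quarter is lost at 2% water and over half at 5%, although major phospholipids remain mostly in place.

We will therefore specify 2% (v/v) water for both age groups, enough to curb triglyceride and cholesteryl ester carryover. Residual triglyceride will be measured in the fattiest extracts. If it is excessive, we will first try larger volumes or repeated partitions, recheck ceramides in both layers, and fix the least water that clears enough fat.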